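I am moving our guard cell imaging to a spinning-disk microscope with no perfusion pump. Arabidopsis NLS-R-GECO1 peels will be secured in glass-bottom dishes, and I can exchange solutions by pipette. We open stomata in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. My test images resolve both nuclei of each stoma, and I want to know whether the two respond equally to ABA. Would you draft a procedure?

The usual procedure would be to leave each peel in opening buffer and pipette in ABA, but that buffer can stimulate the nuclei by itself. Its 20 µM CaCl₂ is sufficient even with 50 mM KCl present. Any difference between sister cells could then reflect background peaks, or a baseline that happened to be raised in one of them.

1. Prepare a recording solution of 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15. Leaving out calcium is the essential change, and no chelator is required.
2. Test it against opening buffer in dishes imaged for 50 minutes, with a vehicle exchange at minute five. The evidence behind this advice is limited, so confirm that omission gives flat traces and that wild-type cells remain responsive to ABA. If activity persists, look for leftover calcium or focus shifts from pipetting.
3. For the experiment, give peels three hours of light in complete opening buffer.
4. Just before imaging each dish, rinse it several times with recording solution, since a dish retains liquid that perfusion would flush away. Leave waiting dishes in opening buffer, as extended calcium deprivation could blunt responses.
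5. Capture 30 baseline frames, ten seconds apart.
6. Exchange into recording solution containing 20 µM ABA and image for 45 minutes. ABA diluted in opening buffer would deliver a calcium stimulus as well.
7. Apply 100 mM CaCl₂ for five minutes to establish that any silent partner has a functioning sensor.
8. Convert each nucleus to y = (F − F₀)/F₀, using its own baseline mean as F₀. Score a peak when y rises and falls by at least 0.5, assuming that your noise is well below this.
9. Add up (y₁ + y₂)(t₂ − t₁)/2 across successive frames to obtain the area, and compare areas and peak numbers within each pair.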